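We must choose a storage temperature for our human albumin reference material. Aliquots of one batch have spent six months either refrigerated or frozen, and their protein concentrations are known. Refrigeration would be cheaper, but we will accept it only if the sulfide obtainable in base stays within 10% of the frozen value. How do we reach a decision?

Base the decision on aliquots heated for 45 minutes at 95 °C in nothing but 0.2 M trisodium phosphate, 0.12 M SDS and 40 mM zinc acetate.

The washed pellet's blank-corrected methylene blue absorbance is A = kmSY, where k is the calibration slope, m is protein mass, S is alkali-labile sulfur content and Y is fractional yield. For equal masses, A₁/A₂ = (S₁/S₂)(Y₁/Y₂), so the yields must match.

Therefore, heat to the plateau, trap from the outset, and avoid the more variable NaOH. Omit ascorbate, which is unnecessary and shrinks Y in hot NaOH. Accept refrigeration if the refrigerated-to-frozen ratio, including its uncertainty, lies within 0.90–1.10.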